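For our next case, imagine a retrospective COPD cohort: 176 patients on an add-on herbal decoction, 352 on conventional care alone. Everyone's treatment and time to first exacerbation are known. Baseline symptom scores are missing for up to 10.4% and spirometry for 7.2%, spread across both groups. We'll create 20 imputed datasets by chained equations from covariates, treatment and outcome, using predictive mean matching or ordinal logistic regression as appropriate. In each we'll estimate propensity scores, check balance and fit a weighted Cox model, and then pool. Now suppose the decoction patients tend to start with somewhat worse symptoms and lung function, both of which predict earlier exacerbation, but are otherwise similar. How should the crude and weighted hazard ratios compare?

Your decoction patients start at higher risk, so they would tend to exacerbate sooner even if the treatment did nothing. The crude hazard ratio mixes that disadvantage with any treatment effect, and weighting on symptoms and lung function should largely remove it.

The one thing I'd weigh is that these confounders are also the variables with gaps, so poor imputation could leave some imbalance hidden. But roughly nine in ten values or more are observed, the gaps occur in both groups, and you include treatment and outcome in the imputation, ideally as the event indicator and cumulative hazard. Estimating the effect within each dataset before pooling is also the right order. Even if sicker patients were somewhat likelier to miss spirometry, that should only slightly alter the size of the correction, without reversing it.

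Expect the weighted hazard ratio for decoction versus conventional care to be lower than the crude one, probably modestly. If the decoction helps, the crude figure will understate the benefit: purely as an illustration, 0.80 might become 0.70. If it does nothing, a crude ratio above one should move towards one.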